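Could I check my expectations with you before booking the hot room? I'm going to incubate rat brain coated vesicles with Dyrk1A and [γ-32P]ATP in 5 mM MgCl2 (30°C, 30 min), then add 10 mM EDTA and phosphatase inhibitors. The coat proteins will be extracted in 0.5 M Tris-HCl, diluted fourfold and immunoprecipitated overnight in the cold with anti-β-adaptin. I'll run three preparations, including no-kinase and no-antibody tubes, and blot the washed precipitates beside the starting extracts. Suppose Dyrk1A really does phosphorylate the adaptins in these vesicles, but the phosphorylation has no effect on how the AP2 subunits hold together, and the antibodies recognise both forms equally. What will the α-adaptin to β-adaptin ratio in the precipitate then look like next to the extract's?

The ratio should be about the same in the precipitate as in the extract, with or without Dyrk1A.

The 0.5 M Tris releases clathrin and adaptors from the membrane but leaves the AP2 tetramer intact, and a fourfold dilution followed by a night in the cold should preserve it too. So when the antibody captures β-adaptin, the associated α comes along. You've stipulated that phosphorylation changes neither that association nor antibody recognition, which leaves it no way to shift the ratio. Incomplete recovery would lower both signals together.

I did wonder about AP1, since its β1 subunit has no α partner. With the usual antibody that recognises both β1 and β2, though, it contributes to the β signal in extract and precipitate alike, and it is the minor adaptor in brain vesicles anyway.

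Compare the lanes on the same blot within the linear range. Across your three preparations, the precipitate's ratio divided by the extract's should sit near one, with little of either adaptin in the no-antibody tubes.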